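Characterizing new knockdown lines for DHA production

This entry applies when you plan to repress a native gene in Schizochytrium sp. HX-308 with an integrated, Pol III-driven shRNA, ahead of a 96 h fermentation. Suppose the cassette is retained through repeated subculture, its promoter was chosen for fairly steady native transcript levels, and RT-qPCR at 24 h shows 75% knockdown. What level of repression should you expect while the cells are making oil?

Expect that it may be below 75%. In this strain, knockdown is weaker at 60 and 96 h than at 24 h across several promoters. That appears to rest on one hairpin against a reporter, and some native genes are strongly silenced at 60 h, so check your own target. Retention through subculture is a separate property from steady silencing within a run.

1. Grow three independent transformants and a control without shRNA under production conditions. Independent lines keep one unusual integration from deciding the result.

2. Collect RNA from all of them at 24, 60 and 96 h. The late samples matter most, because the size of any loss cannot be predicted from the first.

3. Run RT-qPCR with a reference gene that is stable across growth phases. Calculate percent knockdown as 100 × (1 − normalized target in the line ÷ normalized target in the control of the same age). Matching ages keeps normal changes in expression from being mistaken for silencing.

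4. If knockdown holds, use the early value for that construct and process. If it changes, quote the late value and rank constructs at that time, since it describes the producing cells.

5. If late sampling is impossible, plan for a range of losses that includes zero. Your target may not fade at all.

6. If a fade is large enough to matter, co-express Schizosaccharomyces pombe RNA-dependent RNA polymerase (RdRP). This steadies silencing in HX-308, possibly by supplying amplification that the strain lacks, and improves 96 h reporter knockdown by roughly 20%. Never use that gain as a correction factor, because it need not equal the loss.

7. In RdRP lines, repeat the time course and track growth and titer. Effects on these, on native targets and on off-target silencing aren't established.

Record the 75% as a 24 h value, and measure late before quoting it for production.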